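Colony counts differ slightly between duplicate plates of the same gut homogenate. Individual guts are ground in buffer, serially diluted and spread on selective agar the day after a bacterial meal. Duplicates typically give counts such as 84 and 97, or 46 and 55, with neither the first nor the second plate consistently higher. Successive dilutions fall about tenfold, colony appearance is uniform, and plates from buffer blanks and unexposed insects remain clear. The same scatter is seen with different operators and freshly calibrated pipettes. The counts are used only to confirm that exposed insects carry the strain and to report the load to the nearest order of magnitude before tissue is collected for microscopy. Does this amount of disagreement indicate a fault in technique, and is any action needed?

No, this is ordinary sampling variation, and no corrective action is needed. Even with perfect pipetting, the number of cells landing in each aliquot varies by chance, with a standard deviation of about the square root of the count. That is roughly 9.5 colonies for a mean of 90, and 7 for a mean of 50. The difference between two plates varies about 1.4 times as much, so gaps of 13 and 9 are entirely typical.

The other observations agree. Tenfold steps support the dilutions, clear controls argue against contamination, and the same scatter across operators and pipettes is just what chance predicts. Each pair differs by less than 0.1 log units, which is negligible when reporting to an order of magnitude.

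For routine use:

- Choose the dilution giving roughly 30 to 300 colonies and average the duplicates.
- Calculate CFU per gut by multiplying the mean by the dilution factor and by the total homogenate volume divided by the volume plated.
- Look again only if pairs repeatedly differ by more than about twice the square root of their sum, which is 27 colonies for 84 and 97. About one pair in twenty will exceed that by chance alone.

The counts already confirm carriage and give the load with more precision than is required, so tissue collection for microscopy can go ahead.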